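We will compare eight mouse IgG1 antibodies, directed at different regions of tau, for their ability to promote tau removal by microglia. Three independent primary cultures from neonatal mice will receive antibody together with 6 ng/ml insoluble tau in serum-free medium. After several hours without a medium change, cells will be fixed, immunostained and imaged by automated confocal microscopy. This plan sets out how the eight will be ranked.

The customary analysis treats the brightest cells as evidence of the best antibody, but it ignores degradation during the exposure. Fcγ receptor engagement promotes lysosomal clearance, so an effective IgG1 may leave about half as much stain as control. Complexes that cannot engage still accumulate and may leave twice as much. Because brightness could invert our ranking, the primary outcome will be net tau lowering.

1. Tau will be premixed with antibody at 0.01, 0.1, 1 and 10 µg/ml for 30 minutes at 37°C. Every plate will carry matched isotype, tau-only and untreated wells.
2. A pilot time course will identify an endpoint at which control tau stands well above background. Early readings will not be interpreted as pure uptake.
3. A rabbit antibody against an epitope distant from the candidate's will detect tau. S will be the above-background spot area per viable cell.
4. We will compute R = S(candidate)/S(isotype) within each culture and rank by 1 − R across doses and cultures, largest first.
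5. Since blocked entry or masking could also dim cells, hits will be retested as D265A variants or with anti-CD16/CD32, started 1.5 hours earlier and titrated up to about 3 µg/ml. We expect a rebound, possibly beyond control. With unchanged variable domains, this argues against masking.
6. Bafilomycin A1 will be titrated from one hour before exposure, with and without antibody. Tau alone can rise severalfold under inhibition, so rescue will indicate lysosomal involvement without quantifying uptake or antibody-driven degradation.
7. Delivery to acidic compartments will be checked using pHrodo-labelled antibody, including tau-free wells because unbound antibody is internalised. Any claim about uptake will also require measuring tau loss from the medium.

The expected direction rests on few antibodies in one system, so these controls will be repeated if cells, isotype, tau dose or detection change. We will not equate epitope loss with complete degradation or benefit in vivo.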